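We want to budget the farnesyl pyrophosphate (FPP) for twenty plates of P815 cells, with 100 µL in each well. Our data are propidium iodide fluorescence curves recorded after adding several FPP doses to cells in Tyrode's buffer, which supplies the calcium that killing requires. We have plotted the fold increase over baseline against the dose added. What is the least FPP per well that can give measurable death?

Reading the minimum off that plot would probably overestimate it, because that treats all added FPP as available.

Let C be the concentration added and f the fraction remaining available to cells. Death becomes detectable when calcium is present and f × C exceeds a threshold T. The required dose is therefore T/f. FPP can precipitate in calcium-containing buffer, lowering f and raising that dose. A calcium-free stock cannot prevent a loss that occurs in the well.

We thus want f high when FPP meets the cells, with calcium supplied afterward. Wash the cells twice in calcium-free PBS, suspend them in 80 µL of 0.9% NaCl with dye, and record a baseline. Add 20 µL of 5× FPP in saline, wait 10 minutes, then add CaCl₂ to 2 mM and read for 60 minutes.

Titrate around 1 µg per well, compared with the 3–6 µg you would allow in Tyrode's. This model is unproven and ignores other differences between the buffers, so test it by reversing the additions in saline.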